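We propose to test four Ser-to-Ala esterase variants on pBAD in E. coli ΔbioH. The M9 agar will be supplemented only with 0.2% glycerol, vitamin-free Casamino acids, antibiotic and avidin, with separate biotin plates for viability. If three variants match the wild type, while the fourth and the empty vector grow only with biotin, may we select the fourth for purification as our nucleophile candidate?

Review. Excluding residues because their mutants grow can be risky when very little product is needed. A badly impaired catalyst may meet such a need if there is enough of it, and with arabinose induction even a nucleophile mutant can restore biotin synthesis.

That rescue depends on overproduction, however, and this recipe contains no arabinose. Expression is basal, and the supposed outcome would show that this level both supports the wild type and exposes a defective variant.

The inference is sound. The three tolerated substitutions probably spare the catalytic residues, and the fourth marks the candidate. Run the plates as described and proceed to purification.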